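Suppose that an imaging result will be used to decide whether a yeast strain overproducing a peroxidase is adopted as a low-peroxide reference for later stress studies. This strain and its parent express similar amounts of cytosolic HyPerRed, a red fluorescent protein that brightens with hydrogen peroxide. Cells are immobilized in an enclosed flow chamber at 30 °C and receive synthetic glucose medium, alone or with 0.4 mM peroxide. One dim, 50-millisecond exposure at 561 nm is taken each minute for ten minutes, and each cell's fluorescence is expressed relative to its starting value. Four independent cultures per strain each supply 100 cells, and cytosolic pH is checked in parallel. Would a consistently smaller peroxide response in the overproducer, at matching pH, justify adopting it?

The main thing besides peroxide that changes HyPerRed brightness is pH. When a chromophore is mostly protonated, a shift of 0.3 units can change its fluorescence about twofold, rivalling the sensor's entire peroxide response. That would be serious if unmeasured, but your comparison is conditional on matching cytosolic pH, which removes it as an explanation.

Illumination is much less threatening. Ten or eleven exposures of 50 milliseconds add up to about half a second of dim light, so bleaching and light-generated oxidants should be negligible. Photoswitching in this kind of red sensor is chiefly provoked by blue light, and your medium-only cells would reveal drift at 561 nm. The enclosed chamber should not matter much either. Oxygen is needed to mature new chromophore, but ten minutes is only about a tenth of a yeast doubling time, so nearly all the signal comes from protein already present.

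Dividing by starting fluorescence could mislead if the overproducer's sensor began more oxidized and had less room to brighten. With a roughly twofold range, a sensor starting 10 percent oxidized can rise about 1.8-fold, whereas one starting at 30 percent can rise about 1.5-fold. Extra peroxidase should, if anything, lower resting oxidation, however, which would enlarge the relative response and work against your result. Nor is competition between peroxidase and sensor a false signal, since removing peroxide before it reaches other proteins is the property you want. Similar sensor levels make buffering comparable, and flow keeps replenishing the external dose.

As for noise, if cells vary by 30 percent, averaging 100 gives about 3 percent uncertainty per culture. Variation between cultures will probably dominate, and at 10 percent, four per strain would resolve a response difference of around a quarter.

A consistently smaller response at matching pH would justify adopting the strain as your low-peroxide reference under these conditions. I am reasonably confident in that reading, and you can proceed with the experiment as described.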